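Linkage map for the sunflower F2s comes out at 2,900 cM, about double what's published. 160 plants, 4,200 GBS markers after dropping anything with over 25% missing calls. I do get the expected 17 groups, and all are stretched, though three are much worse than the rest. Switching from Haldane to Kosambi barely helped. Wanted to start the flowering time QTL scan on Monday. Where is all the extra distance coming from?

Most likely it comes from genotyping errors, especially heterozygotes called as homozygotes at low GBS depth. Each isolated error looks like two crossovers, so with 4,200 markers, even an error rate below 1% can double the map. Haldane and Kosambi barely differ at this spacing.

Set calls with fewer than about 8 reads to missing, reapply your missingness filter, and drop markers with extreme depth or heterozygote excess, which suggest collapsed paralogs. Then re-estimate in R/qtl using est.map with error.prob at 0.01, 0.02 and 0.05. A large contraction points to miscalls.

The three worst groups probably also have misordered markers. Check their recombination fraction heatmaps and compare the order with the sunflower reference. Use droponemarker to find individual offenders, and reorder misplaced blocks, bearing in mind that sunflower has real inversions.

Also run countXO. You'd expect roughly 30 crossovers per plant from the published length, so remove any plants far above the rest, which may be contaminated or poorly sequenced.

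If the map stays long, use the physical order and keep the best marker every 2 to 5 cM. That loses almost no power with 160 plants, and Monday is still realistic.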